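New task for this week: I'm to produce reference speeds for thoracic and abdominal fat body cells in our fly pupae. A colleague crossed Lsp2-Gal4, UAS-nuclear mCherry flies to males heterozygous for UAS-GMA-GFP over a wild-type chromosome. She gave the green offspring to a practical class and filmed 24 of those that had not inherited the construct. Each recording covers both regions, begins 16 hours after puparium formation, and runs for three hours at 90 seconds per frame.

Seeing GMA-GFP in the cross gave me pause. When fat body cells express it, their speed shifts even though the cytoskeleton appears healthy, and a reference value would carry that error into later work. Utrophin-GFP causes trouble too. LifeAct-GFP is the one I'd want if the same cells had to show me actin.

What counts, though, is the genotype under the microscope, and these pupae never received the construct. They are already the reporter-free animals I would use as a standard. Ordinary tracking will do.

My order of work is to flatten the stacks, follow the nuclei automatically, repair mistakes by hand, and retain cells followed for at least an hour and a half. I'll assign each track to a region and compute total path over elapsed time. Every pupa then contributes one thoracic and one abdominal mean, from which I'll get confidence intervals. I expect the abdomen to be somewhat slower. I'll label both values with the 90-second interval so that nobody compares them with five-minute recordings.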